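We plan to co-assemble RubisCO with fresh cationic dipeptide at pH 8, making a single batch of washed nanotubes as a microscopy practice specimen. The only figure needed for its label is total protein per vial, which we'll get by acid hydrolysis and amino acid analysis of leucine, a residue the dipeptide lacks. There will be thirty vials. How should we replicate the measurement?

A peptide scaffold would ordinarily threaten to inflate a protein measurement, but yours contributes no leucine. I also notice that the enzyme shares its solution with a carrier's loose precursors, which can affect proteins in ways the completed carrier doesn't. These monomers do inhibit RubisCO, which is why anyone wanting a catalyst should form the tubes, remove the free peptide and add enzyme afterwards.

For inhibition to mislead you, though, your answer would have to depend on activity. Your enzyme may well be inhibited, but it releases the same leucine on hydrolysis either way, and the label describes only this batch.

Go ahead with co-assembly. Keep the suspension mixed while dispensing, and take vials from the beginning, middle and end of the fill. Hydrolyze duplicate portions of each, convert leucine to protein using the enzyme's composition, and report the mean with the spread between vials.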